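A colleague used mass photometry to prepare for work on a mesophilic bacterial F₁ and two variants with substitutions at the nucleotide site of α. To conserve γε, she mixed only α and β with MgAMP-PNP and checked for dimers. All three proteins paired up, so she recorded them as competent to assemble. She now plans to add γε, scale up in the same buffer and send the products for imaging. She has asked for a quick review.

The check stops before the step most likely to fail. Pairing can tolerate changes at the nucleotide site that incorporation of the third αβ pair apparently cannot. Either AMP-PNP or replacement of α's catalytic arginine with glutamine can leave α₂β₂γε as the largest detectable complex. She has changed both ligand and protein, and must demonstrate a complete ring for each combination, whatever instrument weighs it.

1. She should begin with wild type, comparing ATP, ADP, ATPγS, AMP-PNP and no nucleotide, and then repeat this for each variant. Reactions need α, β and γε at 3:3:1, nucleotide and MgCl₂ at 2 mM each, and one hour at 4 °C. ADP and ATPγS are the likeliest substitutes for ATP.

2. She should predict all three masses from M(n) = M(γε) + n[M(α) + M(β)], including tags. Typical values are near 160, 270 and 380 kDa, and slightly lower if ε is lost.

3. Nucleotide and magnesium must remain in the dilution buffer. Any confirmation by LILBID needs them in the ammonium acetate as well, with gentle desorption and charges one to five marked.

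4. Each reaction needs its own assignment of the largest complex. An absent ring counts only if wild type with ATP shows one at the same dilution and settings.

5. Missing species should be sought by size-exclusion chromatography, since weak complexes may break during measurement. She can also add δ, which seems to recognise only closed rings.

6. She should measure ATPase activity against cell-assembled enzyme. Even properly sized wild-type complexes may be two or more orders of magnitude slower, a rough figure when assembly is incomplete.

Support for the AMP-PNP effect is narrow, comes from mass spectra and leaves open whether rings fail to close or break easily. Other groups' findings are inconsistent, so she should establish how her enzyme behaves before scaling up.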